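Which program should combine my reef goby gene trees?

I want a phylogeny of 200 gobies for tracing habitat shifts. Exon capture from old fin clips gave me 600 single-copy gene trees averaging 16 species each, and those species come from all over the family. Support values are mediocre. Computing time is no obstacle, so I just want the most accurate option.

Start with Asteroid, and run unweighted ASTER and ASTRAL-III next to it. Sixteen tips out of 200 means that 92% of your species are missing from an average gene, and that should drive the decision.

Mediocre supports make hybrid weighted ASTRAL tempting. I would recommend it if you were randomly missing 20–60%, but by 80% it can be less accurate than ASTRAL-III, noisy trees notwithstanding. I would also answer differently if each exon were confined to one clade, which favors support-weighted ASTRID.

At your level, even ASTRAL-III can go badly wrong. Pass it the splits from the Asteroid tree to enlarge its search, which mostly cures the problem. Use your gene trees as first estimated, since adding supports may resolve polytomies among identical sequences arbitrarily. Asteroid tends to be the strongest of the three, but note every disagreement and see whether it affects your habitat conclusions.

The 80% figure has a slim basis, and Asteroid's standing against weighted methods is unknown. To check, simulate loci, delete the sequences you lack, rebuild the gene trees and score each method against the true tree.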